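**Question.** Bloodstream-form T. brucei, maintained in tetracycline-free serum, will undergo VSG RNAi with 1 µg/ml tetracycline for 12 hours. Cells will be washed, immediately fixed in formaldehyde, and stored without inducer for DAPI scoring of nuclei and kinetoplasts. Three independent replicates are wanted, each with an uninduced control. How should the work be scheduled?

**Model answer.** Accidental induction of the controls is the obvious worry, but the serum excludes its usual source.

The plan also resembles a pulse and release, in which surplus activator can outlast the wash and extend the response. In a recovery assay, this could exaggerate the duration of arrest, so the schedule would begin with a doxycycline titration around 300 pg/ml to find the lowest fully arresting dose.

Leftover inducer can act only on living cells, however, and these are fixed at once. They cannot transcribe or divide, so their scores record the state at harvest.

Go straight to three inductions on separate days at the usual 1 µg/ml. Fix each with its control at 12 hours, then stain and score all six samples together.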